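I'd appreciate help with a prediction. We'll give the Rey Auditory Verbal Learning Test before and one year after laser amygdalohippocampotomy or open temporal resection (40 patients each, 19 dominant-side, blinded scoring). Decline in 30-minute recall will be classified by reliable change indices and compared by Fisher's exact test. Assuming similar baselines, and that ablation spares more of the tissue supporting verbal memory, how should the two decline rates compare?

Delayed word-list recall depends on the dominant hippocampus and surrounding temporal cortex. Both operations damage the hippocampus, but ablation preserves more cortex and connecting white matter. Reliable change indices count only losses beyond expected retest variation.

On your assumption, fewer patients should decline after ablation, although some still will. The gap should be clearest in dominant-side cases, and equal numbers of those keep laterality from skewing the comparison. With 19 per group, that subgroup would need an observed gap of roughly 30 to 35 percentage points to reach significance by Fisher's test, so report the difference with its confidence interval. The expected direction remains a lower decline rate with ablation.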